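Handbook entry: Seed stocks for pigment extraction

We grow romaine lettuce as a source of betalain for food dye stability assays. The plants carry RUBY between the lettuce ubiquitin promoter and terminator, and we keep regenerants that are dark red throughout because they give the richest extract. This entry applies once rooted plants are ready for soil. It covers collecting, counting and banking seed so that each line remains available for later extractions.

1. Sow wild-type romaine in several staggered batches, so that pollen is ready whenever a red plant blooms. Deep red plants can look vigorous and shed yellow pollen yet give only 0–50 selfed seeds, apparently because they are male sterile.
2. Beginning with the first flower, wipe wild-type pollen onto their stigmas. This step matters most, because the female side usually still works.
3. Tag crossed heads and collect them about two weeks later. Leave the others to self, so that you can compare seed set. The evidence covers few cultivars, and romaine needs its own check.
4. Pot at least twice as many lines as you need, since some may die or set nothing. Retain patchy plants too, as they usually seed and can have fully red offspring.
5. Count filled seed before scheduling extractions. Even crossing yields only tens per line, against the usual thousand or more.
6. Select red seedlings at every renewal, because the stock may have to remain hemizygous.

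Where seed supply matters more than pigment yield, use the weaker Arabidopsis ubiquitin 10 promoter with the pea RBCS terminator.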